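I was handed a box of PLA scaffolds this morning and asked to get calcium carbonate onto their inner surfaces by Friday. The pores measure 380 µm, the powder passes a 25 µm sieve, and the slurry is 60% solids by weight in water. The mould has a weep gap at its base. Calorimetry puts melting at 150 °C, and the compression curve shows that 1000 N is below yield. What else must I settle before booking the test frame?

I still need a speed. My instinct is the usual 2 mm/min, since such small grains ought to slip in easily. But that gives water minutes to leave through the gap, and I would probably end up squeezing a stiff cake against an empty scaffold. The display would read 1000 N regardless.

So I will use displacement control at 150 mm/min for the whole stroke and stop at the target. A spare goes first. If the load overshoots, I will bring the trigger down and keep the speed. I expect no benefit from exceeding 200 mm/min.

Afterwards I will leave the powder packed around the struts for support, give them 45 minutes at 155 °C, cool them, sonicate in water for half an hour and dry them. Added mass should be around 6–8% of final mass, and I will cut one open for microscopy.

The drainage explanation is unproven, and the speed advice has only preliminary support. If my coating looks thin, I will compare speeds at 1000 N before touching the recipe.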